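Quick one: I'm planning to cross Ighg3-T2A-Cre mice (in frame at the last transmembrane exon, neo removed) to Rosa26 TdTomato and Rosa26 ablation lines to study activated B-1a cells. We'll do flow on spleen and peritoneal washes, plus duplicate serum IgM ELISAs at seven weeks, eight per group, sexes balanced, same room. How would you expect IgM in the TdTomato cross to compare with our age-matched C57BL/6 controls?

Following IgM from gene to serum, the first place you could lose it is the targeted heavy-chain locus. However, your insertion lies well downstream of the mu exons, and removing neo eliminates the promoter most likely to disturb the locus. Any effect of the residual T2A peptide would fall on membrane IgG3, leaving IgM synthesis, secretion and clearance intact.

Next come the secreting cells. Germline Ighg3 transcription can produce Cre without class switching, so IgM-secreting B-1a descendants may well turn red. That matters in the ablation cross, where they would die, but reporter recombination at Rosa26 neither removes them nor makes them switch. Cre or TdTomato toxicity would have to eliminate a substantial share of secretors to move the titre, which is unlikely here.

At the ELISA, a 129-derived targeted allele could encode IgM(a), which a b-specific reagent would miss. Ordinary anti-mouse IgM reagents detect both allotypes, so this should not affect a total IgM assay.

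I would expect serum IgM in the TdTomato cross to be about the same as in your age-matched C57BL/6 controls, with overlapping individual values. That makes it a sensible baseline for any fall in the ablation cross.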